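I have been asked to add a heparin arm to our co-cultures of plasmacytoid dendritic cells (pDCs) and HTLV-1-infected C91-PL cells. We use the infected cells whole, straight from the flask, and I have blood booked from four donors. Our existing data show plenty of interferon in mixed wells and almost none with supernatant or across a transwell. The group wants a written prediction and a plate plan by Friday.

My first thought was inhibition, since the virus attaches to heparan sulfate. But these virions sit in a surface matrix that probably shields them, and heparin's long, charged chains could tether that matrix to pDCs. I will therefore predict more contacts and more interferon. The evidence is thin and bridging is inferred, so I will titrate around 50 U/mL without promising a fold change.

I need 20,000 cells of each type per well, with and without heparin for each donor, and an interferon reading at 20–24 hours. Parallel low-adherence wells will get fluorescent infected cells. At 4–5 hours I will harvest gently, fix, stain CD123 and image about 8,000 events, dividing verified conjugates by the sum of conjugates and both kinds of single cell.

Transmission may stay flat, so it needs its own reporter T-cell assay. The envelope's receptor-binding domain will be my inhibition control, and a TLR7 agonist with and without heparin will test pDC responsiveness. If contacts and interferon rise while that response holds steady, I can argue for adhesion.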